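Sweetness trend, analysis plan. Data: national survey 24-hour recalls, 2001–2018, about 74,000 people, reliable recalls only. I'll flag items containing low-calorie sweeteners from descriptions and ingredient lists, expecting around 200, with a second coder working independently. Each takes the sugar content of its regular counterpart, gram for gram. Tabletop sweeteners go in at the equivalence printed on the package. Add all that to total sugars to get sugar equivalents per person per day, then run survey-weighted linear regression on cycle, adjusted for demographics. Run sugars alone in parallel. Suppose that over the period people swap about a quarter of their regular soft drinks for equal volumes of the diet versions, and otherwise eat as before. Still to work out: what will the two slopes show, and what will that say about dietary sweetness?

Let's start with what our number responds to: reported grams of food multiplied by actual or assigned sugar content. Suppose, roughly, that people begin with 130 g of sugars daily, 40 g of it from regular soft drinks. Swapping a quarter removes 10 g of sugar, and our substitution puts almost all of it back.

Would we see the same flat line if sweetness had really fallen? We could, because we assigned diet drinks equal sweetness. But they are formulated to approximate the regular versions. Even if they were 20% less sweet, we would miss only 2 g of equivalents, about 1.5% of the total, against a 10 g fall in sugars. They would have to be far less sweet for sweetness to follow sugar down.

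Could unflagged products create a decline instead? Each missed replacement drink would look like lost sweetness. However, diet soft drinks are among the easiest items to recognize, and we have ingredient lists and two coders. Missing a tenth of the swapped volume would cost only about 1 g.

So we should see a negative slope for sugars, on these rough figures a little over 1 g per day for each two-year cycle, and a slope near zero for sugar equivalents. Without the swap, the two lines would run parallel, so their widening gap captures the substitution. We can conclude that sugar intake fell while estimated dietary sweetness stayed about the same, with low-calorie sweeteners supplying more of it.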